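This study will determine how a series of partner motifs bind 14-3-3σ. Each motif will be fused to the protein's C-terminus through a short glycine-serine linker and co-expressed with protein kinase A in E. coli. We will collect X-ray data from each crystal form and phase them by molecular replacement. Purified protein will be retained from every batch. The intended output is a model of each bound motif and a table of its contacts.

Residues will be assigned by tracing from the folded domain. Limited structural evidence indicates that an apparently phosphorylated linker serine can bind a neighboring groove backwards, so copying a known complex could misassign both residue and direction.

1. We will calculate maps without peptide and examine every groove separately, including tails from symmetry mates. Some grooves may contain only sulfate.
2. We will count along each tail with the conserved C-terminal tryptophan as zero. Residue n can lie at most 3.8 × n Å away, between alpha carbons. Long distances will exclude early residues, but short ones will not exclude later residues.
3. Where density is poor, we will refine each candidate identically in both directions and compare omit maps.
4. If the intended residue binds forwards, we will keep it. Otherwise, we will locate phosphates by mass spectrometry. An unphosphorylated motif will first need better phosphorylation. For a phosphorylated linker we will try replacing its serines, and for an unmodified one we will retrace and try sulfate-free crystallization.

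Unresolved assignments will be reported as ambiguous, and contacts will be tabulated for traced motifs.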